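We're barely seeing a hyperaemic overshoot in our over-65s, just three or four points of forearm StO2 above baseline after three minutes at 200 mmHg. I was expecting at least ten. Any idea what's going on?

My best bet is that three minutes is too mild a stimulus. Older muscle often desaturates slowly, so it builds up less of an oxygen deficit, and overshoots of ten or more usually come from five-minute occlusions in younger people. Look at your minimum StO2. If the trace falls steadily but only by 15 to 20 points or less, try five minutes, provided your ethics approval covers it.

Check too whether your expected ten came from the same oximeter and muscle. In three minutes, a healthy forearm may fall only about a dozen points on a time-domain system but over twice that on some continuous-wave monitors. The overshoot may differ too, though that's less certain, so compare with values for your own model.

Next I'd consider the probe site and the ceiling. Fat over the muscle damps both the fall and the overshoot, so see whether the smallest responses belong to the thickest skinfolds. You want skin and fat to be well under half the probe's source to detector spacing, so move to a leaner spot over the flexors if necessary. If baseline is already around 80% or higher, there's little room to rise, and long averaging on the monitor will flatten the peak further, so turn that down.

Incomplete occlusion is also possible, since 200 mmHg can be marginal with high systolic pressure or stiff arteries. A shallow slope alone doesn't imply it. The signs are a fall that levels off early and total haemoglobin climbing throughout, if your device reports it. Check that the radial Doppler signal disappears, and use a correctly sized cuff at least 50 mmHg above systolic, usually 220 to 250. It should empty within a second or so, because slow release blunts the response.

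Some of this may well be real, as reactive hyperaemia declines with age, hypertension and diabetes. To find out quickly, run three and five minutes, 20 minutes apart, in a few older participants and a couple of young colleagues, in a warm room. If five minutes restores the overshoot, it was the stimulus. If everyone stays flat, suspect the setup or an expectation that doesn't suit your device. If only the older group stays low despite a similar fall, you probably have a finding. In that case, report the ten-second recovery slope as well, with the depth of desaturation as a covariate.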